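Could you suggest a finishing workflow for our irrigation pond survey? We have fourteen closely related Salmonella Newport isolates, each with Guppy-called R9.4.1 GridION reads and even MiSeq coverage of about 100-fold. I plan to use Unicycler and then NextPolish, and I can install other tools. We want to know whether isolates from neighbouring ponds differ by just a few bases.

Add one round of medaka, a polisher that uses your nanopore reads, between those two programs. For related Newport genomes with data like yours, your current plan leaves a few dozen errors apiece, enough to obscure the differences you care about. With medaka first, expect a handful. Neither figure covers regions that can't be scored dependably, which are mostly repeats.

1. Build each assembly in Unicycler from both read sets.
2. Run medaka once with the model matching your Guppy version and mode. It needs only minutes.
3. Carry on even though the sequence is now worse. Errors climb from tens to a couple of thousand at this stage, and the next step removes nearly all of them.
4. Run four NextPolish rounds with the MiSeq reads. One is often enough, and four POLCA rounds are a comparable alternative.

Leave out Racon, which does little before medaka and adds errors after it. Adding Polypolish at the end gains nothing either. Compare your ponds using the sequences from the fourth NextPolish round.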